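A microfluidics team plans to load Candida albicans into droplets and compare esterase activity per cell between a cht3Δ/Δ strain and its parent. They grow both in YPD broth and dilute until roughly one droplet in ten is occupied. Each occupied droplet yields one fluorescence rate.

Dilution distributes particles, so a droplet receiving one particle of m cells, each with activity a, reports ma. Broth-grown mutants remain joined, and further dilution cannot lower m. Growth conditions can. Culture both strains on nutrient-poor Winge agar for 24 hours at 30°C, restreak for another 14 hours at 30°C, and collect directly into PBS for loading. With m now similar, it cancels from the ratio between strains, giving relative activity for plate-grown cells. Because support for this preparation is limited, first confirm microscopically that cells per particle match.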